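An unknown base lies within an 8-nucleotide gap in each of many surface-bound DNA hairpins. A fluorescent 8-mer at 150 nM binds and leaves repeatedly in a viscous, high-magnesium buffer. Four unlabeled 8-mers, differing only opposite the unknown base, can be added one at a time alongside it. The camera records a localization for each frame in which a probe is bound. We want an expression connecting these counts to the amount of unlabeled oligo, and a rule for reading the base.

Most people would first scale the counts by the fraction of gaps left vacant, holding dwell time fixed. To see what this omits, consider how counts accumulate. A movie of length T with frame interval Δt, event frequency f and mean dwell τ yields approximately

N = fτT/Δt.

Occupying vacant gaps lowers f. However, a complementary competitor at 100–600 nM can also lower τ substantially, without a designed toehold. Suppose a probe departs spontaneously at rate 1/τ₀, and competitor at concentration C opens a second exit at rate kC. Independent rates add, giving

1/τ = 1/τ₀ + kC,

and therefore

N(C)/N(0) = [f(C)/f(0)]/(1 + kCτ₀).

The fixed-dwell model misses that last divisor. For illustration, a four-second dwell would halve at 500 nM if k were 5 × 10⁵ M⁻¹ s⁻¹.

Each factor must therefore be measured:

1. Record separate titrations of matched and single-mismatch oligos, starting from zero.
2. Fit dwell times at each concentration. For two exponentials with populations a₁ and a₂, take τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).
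3. Obtain k from the slope of 1/τ against C. Do not substitute a rate from long duplexes.
4. Determine f by counting events. Use shorter exposures to reveal missed ones, and end with probe alone to detect site loss.
5. Compare N per molecule and choose the concentration that best separates match from mismatch, beginning at 450 nM, a threefold excess.
6. Apply all four oligos. The unknown base is complementary to the variable base of the one giving the lowest N. Reject sparsely sampled hairpins and confirm the rule on known targets.

The linear law is a trial model, since blocking of unresolved rebinding could mimic displacement. Shortening also has uneven support across labs and conditions. Test whether your slope differs from zero. If it does not, the expression reduces to pure blocking.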